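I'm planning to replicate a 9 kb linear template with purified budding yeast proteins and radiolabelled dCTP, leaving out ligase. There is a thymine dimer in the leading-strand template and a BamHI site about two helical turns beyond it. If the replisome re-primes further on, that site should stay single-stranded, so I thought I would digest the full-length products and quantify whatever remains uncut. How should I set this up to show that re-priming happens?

In this system, DNA that resists a cut so close to the lesion can include lagging-strand daughters as well as re-primed ones. Counting it all would overestimate restart, so identify the survivors by their nascent strands.

1. Cut the labelled products near the origin to remove the other fork's arm, and gel-purify full-length DNA.
2. Digest with BamHI, adding DpnI (1 μL of a 1:25 dilution) for the final 5 min to remove unreplicated methylated template.
3. Run a native gel with a denaturing second dimension. A stalled strand plus a restart strand identifies re-primed daughters, whereas Okazaki fragments reveal lagging-strand daughters.
4. Confirm that the stalled and restart strands vanish with undamaged template and, separately, without Mcm10.

If you later need cleaner material, a BamHI, PmlI and AgeI digest with sites out to about 85 nt removes nearly all the contamination while restart strands remain, although it discards shorter gaps. To show that re-priming happens, use your single cut, size the strands and run both controls.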